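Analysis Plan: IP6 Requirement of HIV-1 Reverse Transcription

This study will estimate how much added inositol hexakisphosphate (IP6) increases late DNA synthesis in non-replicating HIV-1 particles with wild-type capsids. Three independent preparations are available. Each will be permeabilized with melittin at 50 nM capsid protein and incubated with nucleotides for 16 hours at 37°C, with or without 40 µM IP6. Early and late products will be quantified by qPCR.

The usual approach accepts any melittin dose giving abundant DNA, assuming that nucleotide entry guarantees IP6 loss and capsid failure. This can understate the requirement. Below approximately 2.5 µg/mL, unsupplemented late DNA may persist and even approach the supplemented level. Protection by residual membrane is the proposed cause, but neither the mechanism nor the threshold is firmly established.

Each preparation will therefore be tested in both IP6 conditions at 1, 2.5, 5, 10 and 20 µg/mL, alongside no-melittin and no-dNTP controls. The provisional working dose is 10 µg/mL.

The endpoint is R = late copies with IP6 / late copies without IP6. It will be reported as a lower bound whenever the denominator is at the no-dNTP background. The primary estimate will come from a dose on the high plateau of R that preserves strong supplemented yield.

Persistent unsupplemented signal will be checked for dNTP dependence to exclude plasmid carryover, then retested with more melittin. A decline confined to reactions lacking IP6 will be taken to indicate inadequate membrane disruption at the lower dose.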